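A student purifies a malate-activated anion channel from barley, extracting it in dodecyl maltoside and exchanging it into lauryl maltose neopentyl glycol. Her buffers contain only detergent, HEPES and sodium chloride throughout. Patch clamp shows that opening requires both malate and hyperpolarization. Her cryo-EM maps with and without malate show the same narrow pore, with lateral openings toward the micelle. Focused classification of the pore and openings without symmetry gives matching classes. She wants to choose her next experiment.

**1. What would most people try first?**

They would move the channel into a bilayer and apply voltage. Detergent particles have no membrane potential, and her recordings show that malate alone is insufficient.

**2. When would that be premature, and is it here?**

It would be premature if both samples contained cholesteryl hemisuccinate (CHS). Its sterol can lodge in lateral openings while its succinate occupies malate-binding arginines, apparently holding both samples in lipid-plugged states. The evidence comes from just one channel, but it would justify repurifying without CHS and repeating the comparison. Her buffers never contained CHS, however, so there is nothing to remove. She has also checked for states hidden by averaging. She should proceed with bilayers and voltage.

**3. How should she go ahead?**

She should reconstitute the channel into liposomes, confirm activity, and generate a potential using a potassium gradient and valinomycin. She can then image it with and without malate, accounting for channel orientation. Meanwhile, she can report that no malate-dependent change was detected in detergent at zero voltage.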